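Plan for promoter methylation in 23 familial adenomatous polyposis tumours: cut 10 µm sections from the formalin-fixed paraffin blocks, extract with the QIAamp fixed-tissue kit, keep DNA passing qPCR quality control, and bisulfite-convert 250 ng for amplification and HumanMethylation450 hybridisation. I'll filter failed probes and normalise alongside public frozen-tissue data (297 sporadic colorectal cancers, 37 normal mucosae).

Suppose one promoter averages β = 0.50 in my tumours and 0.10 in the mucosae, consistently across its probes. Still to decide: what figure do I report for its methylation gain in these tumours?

Let's start with what β measures: methylated fluorescence divided by total fluorescence. Half-methylated DNA gives 0.50, but so can two channels reading mostly background.

Our tumour DNA is formalin-fragmented and then broken further by bisulfite. The array's whole-genome amplification needs long templates, and our plan has no restoration step to repair and ligate them. Passing a short-amplicon qPCR doesn't supply that step.

So what would we see if this promoter had gained nothing? Weak signal would pull its β upward from 0.10, as would incomplete conversion of fixed DNA, while the frozen mucosae stayed low. Neighbouring probes share the damaged template and could agree. Detection filtering removes the worst measurements, making a wholly artificial 0.40 less likely, but survivors can remain substantially biased. Normalisation cannot separate fixation from disease when the two coincide. Meanwhile, stromal DNA in whole sections would dilute any real gain, so we can't even treat 0.40 as an upper limit.

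We shouldn't report 0.40 as the gain, and these data offer no defensible corrected figure. We should restore the DNA after conversion, process fixed normal mucosa alongside it, and confirm this promoter by short-amplicon bisulfite pyrosequencing. We then report that matched difference, with tumour content stated.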